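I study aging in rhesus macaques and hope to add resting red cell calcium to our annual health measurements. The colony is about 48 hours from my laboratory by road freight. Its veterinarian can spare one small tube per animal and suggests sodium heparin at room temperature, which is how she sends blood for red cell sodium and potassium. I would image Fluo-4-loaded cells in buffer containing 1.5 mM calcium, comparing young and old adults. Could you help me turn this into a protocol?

The shipping conditions are borrowed from a sodium and potassium assay, and they do not carry over to calcium. Those gradients survive better at room temperature. Over two warm days, however, red cells consume glucose, acidify the plasma and lose ATP. They become leaky and probably pump calcium out less effectively, so they look too bright in your buffer. Removing plasma calcium with EDTA does not prevent this.

I recommend citrate-phosphate-dextrose-adenine (CPDA) at 4°C. Protecting the cells' energy supply and membranes appears more important than keeping their pumps active on the road. The basis is a little human evidence, and results elsewhere are inconsistent, so begin by checking it in macaques.

1. Arrange temporary microscope access near the colony. Measure CPDA blood from young and old animals fresh and after 24, 48 and 72 hours in the cold, shaking it periodically. Divide each result by that animal's fresh reading, and allow only delays with drift well below the age difference you care about.
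2. For routine collection, choose CPDA tubes small enough to fill to their stated volume. Ordinary citrate tubes lack the nutrients.
3. Refrigerate the whole blood straight away and ship at about 4°C, with a spacer so that cold packs cannot freeze it.
4. Put both age groups in every box, including healthy young animals handled identically.
5. Include glucose and calcium in the washing and loading buffers. Calcium may overshoot when restored, so record a time course and adopt one equilibration time on the plateau.
6. Calculate percent hemolysis as 100 × (1 − hematocrit fraction) × plasma hemoglobin / whole-blood hemoglobin. Selective loss of fragile cells could conceal an age effect.

Express the outcome as relative fluorescence. Keep the electrolyte tube separate, since CPDA adds about 40 mM sodium. If the signal will not hold for 48 hours, do the imaging at the colony.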